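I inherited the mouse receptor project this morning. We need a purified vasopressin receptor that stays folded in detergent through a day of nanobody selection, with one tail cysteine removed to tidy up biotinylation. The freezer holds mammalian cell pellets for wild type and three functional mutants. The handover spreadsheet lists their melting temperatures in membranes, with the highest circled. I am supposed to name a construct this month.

The circled value tells me what survives in a bilayer, but my nanobodies will meet the receptor in micelles. If that mutation removes a palmitate, it could look fine here and collapse after purification. The lower scorers might be nearly as good as wild type in detergent, so I cannot drop them.

I will purify a little of all four into selection buffer, matching ligand and cholesteryl hemisuccinate. I will try 41 °C, adjust until wild type decays measurably, and put timed aliquots on ice. Background-subtracted G protein activation, divided by its starting value, will decide my ranking.

I cannot read the acylation site off the spreadsheet either. I will request tandem mass spectrometry on protease digests, searching for an extra 238.23 Da on cysteine. I must tell the facility to skip reduction and alkylation, since reductant can strip the palmitate. A blank result will not rule it out.

I will keep any mapped site and the N-terminal glycans. The precedent is only one receptor, so I will also put my choice through a mock selection day.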